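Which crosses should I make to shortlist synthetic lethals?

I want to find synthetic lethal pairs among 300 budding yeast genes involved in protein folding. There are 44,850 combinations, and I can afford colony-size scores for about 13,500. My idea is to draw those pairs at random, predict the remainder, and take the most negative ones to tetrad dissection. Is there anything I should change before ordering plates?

Plan on drawing 49 genes at random and crossing each against the whole set. That reference panel uses 13,475 pairs, so it fits your budget.

You will be missing 70% of the map. Random pairs are a good default with up to about 40% missing, but from half onward a panel can predict better. This holds in computationally masked yeast early secretory data. It isn't established for a fresh folding screen, and results vary from lab to lab, so test it.

Take a dense map resembling yours. In one copy, hide all pairs involving no member of a random 16% of the genes. In another, hide equally many pairs at random. Impute both with your intended method, correlate predictions with hidden scores, and repeat with 30 new draws.

Expect rough rankings. Adding protein interactions and coexpression can improve performance by a fifth or so at this sparsity, but remove the hidden pairs from those features when testing.

Order plates for the panel if it wins consistently, for random pairs if it loses, and for the cheaper layout if they tie.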